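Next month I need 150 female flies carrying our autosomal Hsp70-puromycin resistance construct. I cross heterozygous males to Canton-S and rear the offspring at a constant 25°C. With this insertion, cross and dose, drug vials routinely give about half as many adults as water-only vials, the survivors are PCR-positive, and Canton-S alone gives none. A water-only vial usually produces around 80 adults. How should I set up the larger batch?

Keep your present dose and temperature, and set up about ten vials. A quarter of the 80 offspring expected per vial should be carrier females, giving 20. Dividing 150 by 20 and rounding up gives eight vials, and two more allow for poor crosses. Add further spares if the females must be virgins.

Hsp70-driven markers need heat shock when basal expression is too weak to protect carriers, as can happen with hph or at a weakly expressing insertion site. The sign is a yield well below half of the vehicle control at a dose that eliminates non-carriers. Your unheated cross already gives the full Mendelian half, and those flies are confirmed carriers, so induction has nothing to rescue.

Prepare the food as you normally do, and keep the number of parents per vial unchanged so that the yield estimate holds. Include your usual water-only and Canton-S controls to check the new batch of drug food. Remove the parents before their offspring emerge, and collect females through day 21.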